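A quick look at a dopamine transporter scan can miss disease in a small-headed patient. Scaling to a template leaves the striatum oversized, so a fixed number of the brightest voxels samples only its core, and binding reads high.

In perception experiments, people may sort briefly flashed items better by one rule than another. If the hardest items to see share an answer, seeing nothing probably becomes a clue, mimicking better processing. In both cases, an incidental trait earns credit meant for something else.

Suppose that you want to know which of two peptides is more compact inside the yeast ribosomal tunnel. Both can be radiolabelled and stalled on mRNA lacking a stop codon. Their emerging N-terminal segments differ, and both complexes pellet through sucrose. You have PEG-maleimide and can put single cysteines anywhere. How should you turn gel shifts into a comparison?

These samples may give different signals even where the property of interest is identical. Such a baseline difference passes for a real effect. Here the counterpart of head size or item visibility is how well each chain labels once outside the tunnel, and the poorer labeller will look too compact.

With one bacterial arrest peptide, extended variants level off near 25% and the compact wild type at 40–50%, enough to invert a comparison. In yeast this is only a suspicion. No geometric formula corrects it, as one does for head size, so measure each plateau.

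1. Place single cysteines 20, 25, 30, 35, 40 and 45 residues from the peptidyl transferase centre.
2. Label identically, starting with 1 mM of 5 kDa PEG-maleimide for two hours on ice.
3. Extend the scan if either floor or plateau is missing, and confirm that protected sites label after RNase treatment.
4. Divide by each construct's own plateau, and locate the crossing of one half.
5. Compare with compact and extended references. More protected residues means greater compaction.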